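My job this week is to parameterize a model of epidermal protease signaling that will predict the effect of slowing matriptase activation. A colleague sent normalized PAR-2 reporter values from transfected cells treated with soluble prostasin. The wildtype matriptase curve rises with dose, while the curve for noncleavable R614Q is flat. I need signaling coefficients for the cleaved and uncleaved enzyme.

The natural first move is to set the uncleaved coefficient to zero, but that would build a false negative into every prediction. R614Q stays silent with soluble prostasin even though it signals roughly like wildtype with the membrane-anchored form.

I will request new measurements with full-length, active prostasin cotransfected, HAI-1 held constant, and catalytically dead controls for both proteases. I will fit those after dividing by the corresponding no-matriptase values. Because overexpression may not reflect epidermis, I will also test how strongly my predictions depend on that coefficient.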